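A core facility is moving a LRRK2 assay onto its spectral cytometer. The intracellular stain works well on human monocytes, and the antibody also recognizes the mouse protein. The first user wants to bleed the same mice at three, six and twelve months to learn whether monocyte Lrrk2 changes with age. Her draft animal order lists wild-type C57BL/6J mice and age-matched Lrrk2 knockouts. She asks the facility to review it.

Order BAC transgenics overexpressing unmutated mouse Lrrk2 (JAX 012466) as the measurement group, keep the knockouts, and add a few nontransgenic littermates.

**Question 1. Why might her original order yield nothing?**

Mouse macrophages in culture have around a fifth of the human amount of LRRK2, so wild-type staining may overlap knockout staining. Spectral unmixing can help with autofluorescence, but nonspecific antibody binding remains. Another clone would face the same scarce target. The transgene uses the native promoter and brings macrophages to roughly human levels.

**Question 2. How should she establish the signal?**

She should titrate on spleen for the best separation of transgenic and knockout myeloid cells. At each bleed, she subtracts the knockout monocyte median from the transgenic median. If only transgenics separate from knockouts, native protein is below detection. If nothing separates, the staining needs work.

**Question 3. What can she conclude?**

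She can describe age trends under overexpression, which may alter cell behavior. Evidence for this approach is limited, so the littermates should test her instrument's detection limit. For native levels, she can immunoblot sorted cells.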